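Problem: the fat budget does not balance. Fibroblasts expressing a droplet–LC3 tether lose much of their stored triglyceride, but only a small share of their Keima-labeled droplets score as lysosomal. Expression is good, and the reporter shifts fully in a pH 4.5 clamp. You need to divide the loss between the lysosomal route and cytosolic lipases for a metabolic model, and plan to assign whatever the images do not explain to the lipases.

**Likely cause.** Droplets driven into lysosomes can weaken acidification, so Keima may miss the most delivery where induction is strongest. A clamp imposes its own pH and cannot expose this. Loaded lysosomes may also discharge lipid from the cell. Subtraction would credit both effects to cytosolic lipases.

**Remedy.** Steps 3, 4 and 6 matter most.

1. Use an equally expressed tether that cannot bind LC3 as your reference, because a perilipin-derived targeting domain can itself increase fat storage.
2. Outline droplets on the summed Keima channels, subtract background, and compute R = I560/I440. Start with the 99th percentile of R in neutralized cells as the cutoff for all samples, and plot whole distributions.
3. Locate droplets without relying on acidity. In every condition, record a neutral lipid stain and tagged LAMP1 in spectrally distinct channels, and score three-dimensional enclosure. Do not demand LysoTracker staining, which fades in the same lysosomes.
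4. Within each condition, determine the fraction above the cutoff for enclosed droplets (s), free droplets (b) and all droplets (p). Estimate lysosomal residence as (p − b)/(s − b). Use the enclosure count when s is near b. If s is high everywhere, the cutoff alone will do.
5. Estimate the pH around enclosed droplets in each condition against clamps from pH 4.5 to 7.5. Drop brightness corrections that presume pH 4.5. Starvation is no shortcut, since it boosts both acidification and autophagy.
6. Stain unpermeabilized cells for surface LAMP1, and assay triglyceride in cells and serum-free medium after about six hours. TRPML1 or SYT7 knockout should abolish the induced secretion if it is lysosomal.

**Effect on the model.** Give export its own term. If it occurs, snapshots understate cumulative delivery. Residence also does not prove digestion, because acid lipase activity can fall, so test the cytosolic contribution directly.

**Limits.** This explanation rests mainly on synthetic tethers in cell lines and uncalibrated pH dyes. The size of the undercount is unmeasured, and basal lipophagy may be unaffected. Validate these steps in your fibroblasts.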